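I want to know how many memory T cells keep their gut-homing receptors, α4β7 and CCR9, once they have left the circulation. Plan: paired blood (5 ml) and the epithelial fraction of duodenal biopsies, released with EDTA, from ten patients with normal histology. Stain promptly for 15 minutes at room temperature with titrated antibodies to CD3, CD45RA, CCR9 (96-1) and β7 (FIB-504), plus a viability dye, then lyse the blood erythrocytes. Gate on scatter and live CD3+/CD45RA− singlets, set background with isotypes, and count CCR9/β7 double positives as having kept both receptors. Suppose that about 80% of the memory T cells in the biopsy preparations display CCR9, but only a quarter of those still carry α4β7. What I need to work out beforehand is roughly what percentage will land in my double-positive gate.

Let's follow 100 memory T cells from the biopsy to the gate. On your supposition, 80 display CCR9 and 20 of those carry α4β7, so we would hope to read 20%. But we need to know what the other 60 look like to these antibodies.

We start in the tissue. As T cells settle in the epithelium, TGF-β induces αE (CD103), and they commonly reduce α4. The β7 chain stays on the surface, now paired with αE. EDTA releases these intraepithelial cells and leaves most lamina propria cells behind, so roughly 90% or more of our T cells will carry αEβ7.

Could we lose signal during preparation? CCR9 can internalise, and chelation alters integrin conformation. However, we have no protease step, staining is prompt, and your 80% already describes the isolated cells. Dead cells leave at the viability gate, and there is little reason to expect handling to remove the αEβ7 majority selectively.

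Next we stain. FIB-504 recognises β7 with either partner, so a cell that has replaced α4β7 with αEβ7 remains bright. The isotype cannot reveal this, because the binding is specific. For our gate to read near 20%, almost all of those 60 cells would have to lack αE, whereas we expect roughly 54 to 60 to have it. They join the 20 true positives. In blood, αEβ7 is uncommon, so the same stain is a reasonable proxy there, and the paired comparison would hide the loss we want to measure.

We should therefore expect roughly 75 to 80% in the double-positive gate, nearly four times the true 20%. To count cells with both homing receptors, we should stain CCR9 with an α4β7-specific antibody such as Act-1, after washing out the EDTA and restoring divalent cations, and add CD103. Adding CD49d and CD103 to the present panel is a less exact alternative, since α4 also pairs with β1.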